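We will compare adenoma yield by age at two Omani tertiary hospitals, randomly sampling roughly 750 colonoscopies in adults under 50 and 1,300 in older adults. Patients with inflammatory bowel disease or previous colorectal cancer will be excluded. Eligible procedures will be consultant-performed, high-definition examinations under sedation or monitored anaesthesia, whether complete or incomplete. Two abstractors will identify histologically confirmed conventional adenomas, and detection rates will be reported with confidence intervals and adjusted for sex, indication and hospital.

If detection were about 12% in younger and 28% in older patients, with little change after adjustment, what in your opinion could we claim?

I first wonder about the incomplete examinations, since stopping short of the caecum can hide proximal adenomas. To turn a true 28% into 12%, though, the younger group would have to lose about 57% of its detections. Even if an extra fifth of their examinations were incomplete and found nothing at all, detection would only fall to about 22%. Incomplete procedures also tend to be commoner in older patients, which would narrow the gap. I'd report caecal intubation by age and repeat the analysis in complete examinations, expecting little change.

Then I think about who gets referred. Younger adults usually undergo colonoscopy for symptoms or family history, and adjusting for indication cannot make them representative of the public. That limits generalisation, but it doesn't undermine a comparison of yield in these hospitals.

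I would claim that conventional adenomas were detected about 2.3 times as often in patients aged 50 or over: 28% (95% interval roughly 26–30%) against 12% (roughly 10–14%), a 16-point difference not explained by sex, recorded indication or hospital. About one in eight younger patients examined still had an adenoma. These figures describe tertiary-care yield, and would not alone establish Omani population prevalence or the right age to start screening.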